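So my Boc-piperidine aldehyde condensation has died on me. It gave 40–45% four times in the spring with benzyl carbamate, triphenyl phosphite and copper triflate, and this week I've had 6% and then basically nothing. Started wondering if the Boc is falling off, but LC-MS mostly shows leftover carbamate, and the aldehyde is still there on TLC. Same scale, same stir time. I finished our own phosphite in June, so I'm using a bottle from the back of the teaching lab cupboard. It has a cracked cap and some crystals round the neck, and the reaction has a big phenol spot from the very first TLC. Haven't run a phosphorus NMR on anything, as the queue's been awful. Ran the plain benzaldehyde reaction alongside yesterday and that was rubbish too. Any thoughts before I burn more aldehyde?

It's almost certainly the phosphite, so save your aldehyde until you have a fresh bottle. A cracked cap lets in moisture, which hydrolyses triphenyl phosphite to phenol and diphenyl phosphite, then to more acidic products. That fits the immediate phenol spot, the unreacted starting materials and the failed benzaldehyde control. The crystals may well be phenol, so handle the bottle carefully. Nothing here points to Boc loss.

For a quick check, run a TLC of the phosphite alone beside phenol and, if possible, a borrowed good sample. When you get NMR time, triphenyl phosphite comes near 128 ppm, diphenyl phosphite near 0 ppm and the phosphate near minus 17 ppm. I wouldn't wait for that before ordering, or bother rescuing this bottle.

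Repeat the benzaldehyde reaction on about 0.5 mmol with new phosphite and your spring conditions, using clean benzaldehyde. If it works, go straight back to your real substrate. If it doesn't, try fresh or vacuum-dried copper triflate and dry solvent, since moisture there is the next suspect. Should only the piperidine reaction still fail, check that aldehyde by proton NMR for oxidation to the acid.

Keep the new phosphite tightly capped under nitrogen. If you still have this week's mixtures, a short column may get some of your aldehyde back.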